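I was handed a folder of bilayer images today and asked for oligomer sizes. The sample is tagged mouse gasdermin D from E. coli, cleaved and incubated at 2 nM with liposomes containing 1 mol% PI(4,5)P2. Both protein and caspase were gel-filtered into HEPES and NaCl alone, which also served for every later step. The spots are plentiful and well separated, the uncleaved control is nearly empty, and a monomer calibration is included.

I should go ahead with the usual brightness fit. I would hesitate if the incubation had contained DTT, TCEP or mercaptoethanol, because at 1 mM these can keep nanomolar gasdermin D from staying on membranes. That effect varies among labs and would call for my own side-by-side count. But both stocks went into plain saline, so no reductant was added or carried over, and nothing needs repeating. I'll record spots per area, fit Gaussians at whole multiples of the monomer brightness, correct for nonfluorescent tags and report the sizes.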